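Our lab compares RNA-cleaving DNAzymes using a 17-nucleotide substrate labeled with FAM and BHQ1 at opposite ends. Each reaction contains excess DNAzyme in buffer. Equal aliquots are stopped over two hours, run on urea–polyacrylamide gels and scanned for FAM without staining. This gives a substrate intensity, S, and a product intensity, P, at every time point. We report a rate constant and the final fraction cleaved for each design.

Derive the brightness correction from the gel's own time course, because factors from solution quenching or FRET distances can greatly understate cleavage.

1. Include no-DNAzyme and inactive-DNAzyme lanes to mark intact substrate. It may be more than half as bright per mole as product, since BHQ1 can lose most of its effect during the run, probably by chemical modification.
2. Subtract background. For first-order reactions, fit P(t) = Pmax × (1 − exp(−kt)) together with S(t) = C + (S0 − C) × exp(−kt). Share k, because both bands follow one reaction.
3. Calculate f = Pmax/(S0 − C), where S0 is the initial substrate signal and C is its plateau. This compares signal gained with signal lost for the same molecules, even when cleavage is incomplete.
4. Report P/(P + f × S). Omitting f ignores the remaining quenching and overstates cleavage.
5. Verify that P + f × S stays level, since every lane received the same amount.
6. Determine f again whenever the probe or gel conditions change, because little is established about how widely one value applies.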